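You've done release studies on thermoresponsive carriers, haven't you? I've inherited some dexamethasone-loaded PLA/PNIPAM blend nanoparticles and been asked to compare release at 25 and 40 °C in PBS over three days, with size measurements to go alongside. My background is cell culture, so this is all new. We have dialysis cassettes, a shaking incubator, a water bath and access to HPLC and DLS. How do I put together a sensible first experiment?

I'd run a one-day pilot, then three cassettes per temperature. Include free dexamethasone at both temperatures, because warming also speeds diffusion through the membrane. If the particle curves match these controls, dialysis may be limiting, so separate by centrifugation instead.

First remove unencapsulated drug and measure loading by dissolving a dried aliquot in acetonitrile. For HPLC, start with a C18 column, 35 to 40% acetonitrile in water, 1 mL/min and detection at 240 nm.

Put 1 mL containing about 200 µg of drug into each presoaked 10 to 20 kDa cassette, submerged in 100 mL of temperature-equilibrated PBS. Complete release gives 2 µg/mL, well below solubility, so check that you can quantify 0.05 µg/mL. Cover against evaporation and light, and shake at about 100 rpm. If your bath doesn't shake, use the incubator for consecutive runs.

Take 1 mL at 0.5, 1, 2, 4, 8, 24, 48 and 72 hours, replacing it with PBS and correcting cumulative release for the drug withdrawn. Finally, assay what remains inside, aiming for 90 to 110% total recovery.

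For DLS, hold separate samples at about 0.1 mg/mL in PBS at each temperature. Put the 40 °C samples straight into the preheated bath, since slow warming can leave uncrosslinked PNIPAM particles larger. Measure at the holding temperature as soon as equilibrated, then after 15 minutes, 4, 24 and 72 hours. Growth at 40 °C usually means aggregation, which can itself alter release. Salt can keep warm PNIPAM aggregating for hours, so include a control in water, and report sizes with the medium, heating rate and time since heating.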